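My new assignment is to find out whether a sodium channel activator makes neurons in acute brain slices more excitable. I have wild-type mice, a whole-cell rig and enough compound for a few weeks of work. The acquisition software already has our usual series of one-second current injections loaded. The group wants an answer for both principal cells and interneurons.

What would an unchanged firing curve tell me? Very little, because an activator can leave sustained rates alone while making synaptic input much more effective. Somatic current probably skips the dendritic boost. I need an input poised where a few millivolts decide whether the cell fires.

So I'll hold each neuron near −60 mV, using 50 pA or less, and leave synaptic transmission unblocked. I'll tune afferent stimulation until four to six of ten shocks at 1 Hz produce spikes. Then the dial stays put while the compound washes in, and I measure the change in probability. Afterward I can retune to 50% and see whether less stimulus is needed.

I shouldn't assume principal cells will be spared. With Hm1a in CA1, I'd expect pyramidal cells and oriens interneurons both to fire more reliably despite working inhibition. Support beyond that drug and juvenile mouse CA1 is thin, so I'll compare each group with time-matched vehicle. I'll also watch the fiber volley and field EPSP slope in case the input itself changes.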